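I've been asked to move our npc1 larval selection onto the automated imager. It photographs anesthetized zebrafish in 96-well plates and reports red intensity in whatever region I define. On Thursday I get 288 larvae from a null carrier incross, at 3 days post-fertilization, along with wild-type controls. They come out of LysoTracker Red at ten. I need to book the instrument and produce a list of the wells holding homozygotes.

Imaging at ten would put siblings on my mutant list, because fresh staining leaves mutants only slightly brighter, whatever camera I use. What distinguishes them is how long they keep the dye. I'll rinse three times, hold the larvae in dye-free egg water for two hours, dark at 28.5°C, and book noon, staggering the plates so their waits match. I'll measure the olfactory placodes and select wells that remain bright once the wild types have faded. Since this imager is untested for the job, I'll genotype larvae on both sides of my cutoff.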